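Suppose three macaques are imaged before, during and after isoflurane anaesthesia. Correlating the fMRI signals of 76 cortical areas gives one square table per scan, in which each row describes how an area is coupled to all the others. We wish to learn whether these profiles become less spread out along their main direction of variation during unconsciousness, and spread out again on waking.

Prespecify cosine affinity at 10% density, and accompany it with normalized angle at 10%, 50% and 90%. The reasons follow from how correlations become a range.

First, thresholding keeps each row's largest entries. At 10%, about eight survive, so changes confined to the discarded connections vanish. Higher densities admit more of them.

Second, rows x and y have cosine similarity c = x·y/(‖x‖‖y‖). The default kernel, normalized angle, converts this to 1 − arccos(c)/π. Thus 0 becomes 0.5, while 0.5 becomes only 0.67. Even areas sharing no retained connections are now substantially linked.

Third, diffusion embedding normalizes these affinities into transition probabilities. Its alpha parameter matters little in practice, so use 0.5. The first nontrivial eigenvector v gives range = [λ/(1−λ)](max v − min v). This diverges as the graph fragments and λ approaches one, so raise density for every scan if any graph disconnects.

Lost contrast could therefore explain why defaults miss contraction, although that explanation is untested. Check by contrasting states within each setting, reporting all standardized effects, and looking for reversal on waking.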